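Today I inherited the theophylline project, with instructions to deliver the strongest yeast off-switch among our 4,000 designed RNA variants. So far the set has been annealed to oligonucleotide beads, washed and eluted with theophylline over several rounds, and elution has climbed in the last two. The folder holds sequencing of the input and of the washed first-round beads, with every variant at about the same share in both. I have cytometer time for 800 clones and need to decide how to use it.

Before booking anything, I should ask whether the beads could have excluded the variant I want. That happens when an aptamer ties up its docking sequence in its own fold. It fails to anneal and leaves in the wash, however well it would regulate. If that were possible here, I would add a selection on ligand-coupled resin and search its late rounds for rare strong clones.

The sequencing answers this. Poor dockers would be depleted on the washed beads relative to the input, and none is. Because the library is small and fully counted, there is no unseen remainder in which they could hide. A column arm would have no such variants to rescue, so I will carry on with the pools I have.

I'll stop selecting, clone the latest pool and an earlier one into the reporter's 5′ UTR, and presort for expression without theophylline. Starting with about 100 clones each, I'll normalise to the constitutive fluorophore and divide untreated by treated expression. The leaders will get retransformation, dose and specificity checks, and closing-stem tuning.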